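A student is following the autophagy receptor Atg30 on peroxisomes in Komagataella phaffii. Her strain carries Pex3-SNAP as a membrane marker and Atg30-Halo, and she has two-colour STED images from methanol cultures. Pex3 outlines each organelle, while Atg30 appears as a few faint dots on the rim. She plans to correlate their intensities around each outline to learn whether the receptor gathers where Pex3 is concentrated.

**1. Can these images answer her question?**

They locate Atg30, but its profile largely records which few molecules happened to be labelled and detected. Observed r ≈ true r × √(q1 × q2), where each q is the real fraction of that channel's variance. Sparse dots can therefore make associated proteins look unrelated.

**2. How should she label and image instead?**

She should move Halo, which generally labels more densely than SNAP, to Pex3 and image it by STED with silicon rhodamine. She should record Atg30-GFP confocally, before or interleaved with STED, gathering more molecules and photons per resolved spot. This preference rests on observed signal quality, so she should pilot it at the lowest expression level.

**3. What should she calculate and conclude?**

After checking registration, she should trace each Pex3 outline, sample both channels along it, and calculate Pearson's r. She should report its distribution with Atg30 intensity and compare it with circularly shifted profiles. Conclusions hold at about 250 nm resolution, and near-zero values from dim or smaller organelles do not establish independence.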